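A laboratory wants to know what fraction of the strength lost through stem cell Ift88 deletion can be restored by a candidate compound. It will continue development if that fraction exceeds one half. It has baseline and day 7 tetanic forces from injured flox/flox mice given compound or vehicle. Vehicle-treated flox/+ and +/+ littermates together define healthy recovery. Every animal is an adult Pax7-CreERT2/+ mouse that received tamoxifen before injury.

The decision rests on a ratio, so we begin with what sets its denominator. Let C be mean baseline-normalized force with both Ift88 copies, K the mean for vehicle-treated knockouts, and T the mean for compound-treated knockouts. The deficit is D = C − K, and the fraction restored is R = (T − K)/D.

Deleting a single copy in muscle stem cells can already diminish ciliation and regeneration. We therefore write the heterozygote mean as C − hD, where h is their fraction of the full deficit. A reference containing a proportion p of heterozygotes has the mean

M = (1 − p)C + p(C − hD) = C − phD.

The apparent deficit is M − K = D(1 − ph), which gives

apparent rescue = R/(1 − ph).

Shrinking the knockout effect thus flatters the compound. Two flox/+ parents give p = 2/3. If h were 0.5, a true rescue of 40% would appear as 60% and reverse the decision. More animals would only make that wrong answer more precise.

The calculation should go as follows.

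1. Divide each animal's day 7 force by its own baseline.
2. Calculate C from the Cre-positive, tamoxifen-treated +/+ littermates only. This is the step that removes the bias.
3. Calculate R = (T − K)/(C − K), resample mice within groups to obtain a confidence interval, and compare that interval with one half.
4. Report the heterozygote mean H separately, with h = (C − H)/(C − K).
5. If +/+ mice are scarce, run another cohort containing all groups. Detecting D with 80% power at 5% significance takes about 16(SD/D)² mice per group, and estimating rescue precisely will usually take more.

The size of h rests on slight evidence, so an assumed value should never be used to correct pooled data. Step 4 provides a check in this colony, while step 2 works whatever h turns out to be.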